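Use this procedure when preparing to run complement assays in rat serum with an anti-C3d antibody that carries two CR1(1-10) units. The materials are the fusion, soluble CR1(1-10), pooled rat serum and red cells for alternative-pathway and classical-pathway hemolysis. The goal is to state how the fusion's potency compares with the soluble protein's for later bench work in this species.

1. Obtain a separate comparison for each pathway. In human serum, two-unit 3d8b antibody fusions have roughly 6 to 12 times the monomer's molar potency in the alternative pathway, far beyond doubling, without that large classical gain. Whether rat serum behaves similarly is not established.
2. Titrate both proteins together in moles of intact protein, matching serum conditions within each assay for a fair comparison.
3. Divide monomer IC50 by fusion IC50, and compare pathways to reveal any difference.
4. As a first approach, try setting each pathway's expectation from its own rat-serum ratio.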